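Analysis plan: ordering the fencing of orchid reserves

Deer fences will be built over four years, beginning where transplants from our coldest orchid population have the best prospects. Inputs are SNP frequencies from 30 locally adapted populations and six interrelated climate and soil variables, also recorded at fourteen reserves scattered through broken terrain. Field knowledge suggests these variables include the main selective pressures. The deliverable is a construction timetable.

Construction will follow increasing geometric genomic offset, dᵀBᵀBd/L, where d contains standardized source-to-reserve differences and L counts SNPs. Each column of B will come from its own latent factor mixed model, containing just one environmental variable. Fitting all six together on so few populations risks coefficients noisy enough to rank reserves worse than simple environmental distance. We accept some double-counting to avoid this. Because that benefit lacks field validation, we will also rank by distance, omit each population in turn, and mark unstable positions in the timetable as provisional.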